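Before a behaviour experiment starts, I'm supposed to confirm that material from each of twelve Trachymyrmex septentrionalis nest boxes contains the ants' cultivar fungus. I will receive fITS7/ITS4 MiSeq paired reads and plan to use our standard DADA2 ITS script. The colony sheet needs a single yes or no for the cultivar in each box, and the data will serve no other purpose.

Could the script lose the fungus I'm looking for? It does lose certain garden fungi. Trichoderma and Meyerozyma reads have a steep quality drop partway along, which keeps their pairs from getting through filtering and merging. If I were describing the community, estimating proportions or declaring a garden free of mould, I would run Trimmomatic SLIDINGWINDOW:5:20 on the raw reads first.

But the sheet asks only whether the cultivar is present, and the standard workflow detects the cultivar well. Most of its pairs merge without that step. Trimming would retain more of them, but a yes would still be a yes. Losing another genus would inflate the cultivar's percentage, and I'm not reporting a percentage.

So I'll remove primers, filter with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then denoise, merge and assign taxonomy as usual. The script stays as it is, and each box with cultivar reads clearly above the blanks gets a yes.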